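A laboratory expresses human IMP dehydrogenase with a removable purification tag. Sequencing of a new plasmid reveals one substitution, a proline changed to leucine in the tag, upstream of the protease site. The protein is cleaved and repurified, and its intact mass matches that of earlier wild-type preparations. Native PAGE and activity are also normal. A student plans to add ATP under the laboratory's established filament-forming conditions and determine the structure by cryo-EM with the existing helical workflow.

Question 1. When would normal gels and activity be poor grounds for expecting filaments?

They are poor grounds when a substitution affects a filament interface and the enzyme can work without polymerizing. Grids may then contain mostly free building blocks despite reassuring assays. An interface position, particularly with reduced thermal stability, favors starting with blob picking and no helical symmetry.

Question 2. Does that concern apply to this preparation?

It does not. The substituted residue left with the tag, as the intact mass confirms. The protein going onto the grid has the same sequence as earlier preparations, so all of its assembly contacts are unchanged. Losing a proline could matter at an interface, but this one was never part of the final enzyme.

Question 3. What should the student do next?

The student should follow the original plan by adding ATP, freezing under the established conditions and screening for good ice. Filaments can then be traced, cut into overlapping segments, classified in 2D and refined from the known helical parameters.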